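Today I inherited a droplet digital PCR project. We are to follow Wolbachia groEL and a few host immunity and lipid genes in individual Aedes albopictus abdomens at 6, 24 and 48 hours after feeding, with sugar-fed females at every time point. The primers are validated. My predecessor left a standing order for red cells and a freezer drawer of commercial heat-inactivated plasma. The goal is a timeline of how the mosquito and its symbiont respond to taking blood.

Counting droplets will give me precise numbers, but only for the meal I supply. Heating plasma is a treatment of its own. It can shift host immunity and lipid genes and remove an early Wolbachia rise, so a flat timeline could be a product of the plasma in that drawer. Extra time points would not expose this. I need a matched unheated meal throughout.

1. I will confirm that the colony still carries Wolbachia.
2. I will obtain plasma that has never been heated and split each donor's supply. Half gets 56°C for 30 minutes, and half stays fresh or is promptly frozen. Comparing new plasma with the old stock would confound heating with donor and storage.
3. I will mix both halves 1:1 with the same washed red cells. I will record the anticoagulant, since EDTA inhibits complement, and check activity with a hemolysis assay.
4. I will feed sugar, heated and unheated meals in parallel and sample all three at every time. Pilot variance will determine how many females I need.
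5. After reverse transcription, I will divide each target's copy number by that of RP49, provided RP49 proves stable.
6. At each time, I will estimate three contrasts with confidence intervals. Unheated against sugar gives the timeline we want, unheated against heated gives the effect of heating, and heated against sugar covers only the processed meal.
7. I will measure Wolbachia DNA as well, to separate bacterial growth from increased transcription.

Support for the heating effect is thin and confined to six hours in one naturally infected population. My own contrasts must show whether it occurs here and whether it lasts. Some targets may be unaffected, and a difference would not prove that complement is the cause. If I cannot obtain unheated plasma, every conclusion will have to specify a meal containing heat-inactivated plasma.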